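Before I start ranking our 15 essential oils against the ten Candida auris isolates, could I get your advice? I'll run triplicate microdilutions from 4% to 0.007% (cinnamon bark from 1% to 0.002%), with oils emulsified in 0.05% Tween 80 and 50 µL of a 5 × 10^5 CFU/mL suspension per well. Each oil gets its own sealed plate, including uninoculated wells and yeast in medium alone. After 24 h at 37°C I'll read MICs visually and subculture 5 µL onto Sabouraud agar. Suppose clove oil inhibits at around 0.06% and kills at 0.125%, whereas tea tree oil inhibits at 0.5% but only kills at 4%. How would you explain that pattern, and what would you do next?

What catches my eye is that your growth control is medium alone, while the oil wells also contain Tween 80. Could the detergent be doing the killing? At 0.05%, that's very unlikely, since Candida grows readily on media containing around 1%. Both oils get the same emulsifier, too, so it wouldn't account for an eightfold difference in MIC and a 32-fold difference in killing concentration. I'd credit the pattern to the oils.

Clove kills at about twice its MIC, within the usual fungicidal cutoff of four. Tea tree needs eight times its MIC, so it's both weaker and mainly fungistatic here, killing only at your top concentration. That fits their chemistry. Clove is mostly eugenol, a phenol that damages membranes and proteins, so a small increase could take cells from arrest to irreversible injury. Tea tree's terpinen-4-ol and related terpenes probably disturb membranes more reversibly at lower doses, letting cells recover on fresh agar.

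Next, I'd rank all 15 oils by median MIC and killing concentration across the ten isolates, noting the ranges and treating single twofold steps as ties. Then I'd run time-kill curves on the leaders at one, two and four times MIC over 24 hours, looking for a three-log drop, and test mammalian cell toxicity if you have skin use in mind. On these numbers, clove goes forward ahead of tea tree.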